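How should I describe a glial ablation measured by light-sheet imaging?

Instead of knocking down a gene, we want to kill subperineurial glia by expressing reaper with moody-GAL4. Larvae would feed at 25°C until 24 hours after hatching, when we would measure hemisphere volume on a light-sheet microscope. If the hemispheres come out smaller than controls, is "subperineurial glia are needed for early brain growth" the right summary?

Best answer: People usually name the ablated cells after the driver's advertised subtype, and here that leaves out a second population. In hemispheres like yours, moody-GAL4 labels most subperineurial glia and not far short of half the neuropil glia. Reaper presumably reaches both, and a volume measurement cannot tell you which loss mattered.

Cross the driver to a nuclear reporter without reaper, since cells that have died and been cleared cannot be counted. Use your planned rearing conditions and stain about ten hemispheres for Repo. Sort all glial nuclei into subtypes by shape and position while ignoring the reporter. Afterward, calculate the labeled fraction of each subtype and the subperineurial share of all labeled cells.

If you need the narrower claim, try protecting neuropil glia with a verified GAL80 line, or use a verified driver that omits them. Hemispheres that remain small would support your proposed summary. With substantial neuropil labeling and only the original cross, write "targeting moody-GAL4-expressing cells, including subperineurial and some neuropil glia, for ablation reduces hemisphere volume."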